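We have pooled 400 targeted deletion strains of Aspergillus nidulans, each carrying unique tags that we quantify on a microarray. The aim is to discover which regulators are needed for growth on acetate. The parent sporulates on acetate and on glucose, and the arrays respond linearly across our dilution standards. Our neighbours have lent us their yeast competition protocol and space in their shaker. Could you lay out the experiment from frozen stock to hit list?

The standard competition protocol shakes the pool in broth and extracts all the biomass, but with a mould it can give scores that scarcely correlate between flasks. Hyphae grow and fuse without dispersing, so accidents of early growth may decide which tags dominate. An array would record that noise just as a sequencer would. Grow your pool on agar and collect the next generation of conidia, which in this species carry one nucleus each and can be mixed thoroughly.

1. Recover the stock on rich agar with added amino acids, nucleobases, and vitamins, and collect fresh conidia.
2. Divide one suspension into a starting reference and inocula for minimal acetate agar and otherwise matched 1% glucose agar. Prepare three replicates of each.
3. Incubate until new conidia mature, establishing the timing with your parent strain.
4. Wash off and mix the conidia from each replicate. Extract DNA, amplify the tags, and hybridize.
5. Discard tags whose starting signal is near background. This replaces the read-count filter used in sequencing, and complete deletions need no filter for insertion position.
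6. Convert background-corrected signals to relative abundances. Compute log2(final / reference) for each tag and average by gene.
7. As starting cutoffs, require fitness below −1.5 and fitness divided by its estimated standard error below −3, relative to both the inoculum and glucose. Many regulators affect sporulation generally, and the glucose comparison keeps them off your acetate list.
8. Retest candidates as individual strains.

Support for this design comes from a single other species, and the reason it helps is unproven. Try a small run first, looking for both correlated replicates and depletion of a known acetate mutant such as a facB deletion. That control can pass even when most scores are noise. Strains that make no conidia will need a separate assay.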